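I would have taken a plasmid backbone PCR band as proof that Bacillus WB800N had been transformed. But this production strain has old vector DNA in its chromosome, omitted from its usual genotype, so the host can supply the band by itself.

I could as easily misread worms carrying wzIs30, a transgene that lets light trigger egg laying. Two copies sometimes disturb the development of the neurons involved, for unknown reasons, so a low egg count could pass for faulty signaling. In both cases, engineering done to make a stock useful leaks into the measurement.

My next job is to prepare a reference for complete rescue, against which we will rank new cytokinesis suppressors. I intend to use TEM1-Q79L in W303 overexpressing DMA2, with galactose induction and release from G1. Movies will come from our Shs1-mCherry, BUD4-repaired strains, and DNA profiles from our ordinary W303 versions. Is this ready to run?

One of my measurements uses a specially adapted stock, and the adaptation may contribute to what I see. The BUD4 repair corresponds to the worm transgene: it helps observation by stabilizing split septin rings, and so touches the very process being observed. As with the Bacillus band, I could assign a property of the host to what I put into it.

The analogies cannot give the direction, but that is known, although unexplained. TEM1-Q79L restores septin clearance and growth with either allele, yet cytometry shows restored division only with W303's truncated Bud4. My reference would splice two strains together and imply complete rescue in the filmed cells.

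Simply switching hosts would hide this dependence, so I will vary BUD4. I need control, defect, suppressor and combined strains with each allele, all carrying matched septin and myosin markers. All eight get cytometry and spot assays. I will film the repaired set and the truncated defect and suppressed strains, recording clearance, constriction, division and growth separately. Candidates will be ranked only against the reference with their own allele.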